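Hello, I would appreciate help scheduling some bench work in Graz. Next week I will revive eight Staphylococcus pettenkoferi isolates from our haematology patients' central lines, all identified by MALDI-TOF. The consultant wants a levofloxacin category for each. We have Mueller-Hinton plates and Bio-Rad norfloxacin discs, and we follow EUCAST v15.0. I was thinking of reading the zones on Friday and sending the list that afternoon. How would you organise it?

Each zone you read reflects the organism's species, growth rate and inoculum as well as its resistance. For S. pettenkoferi, norfloxacin zones are usually around 36 mm, and levofloxacin-resistant isolates can pass the 17 mm cutoff with several millimetres to spare. A list based on discs alone could therefore offer the consultant an inactive drug.

The essential change is to order levofloxacin broth microdilution for all eight, including any with wide zones.

Allow time to subculture twice on trypticase soy agar with 5% sheep blood at 37°C for 48 hours. Suspend each isolate to 0.5 McFarland in 0.9% NaCl, then set up microdilution and the Mueller-Hinton disc test together. Write down both the minimum inhibitory concentration (MIC) and the actual diameter. Expect agreement for most isolates, and use a levofloxacin gradient strip to recheck any that pass the disc but are resistant in broth.

Send the list once all eight MICs are read, marking values above 1 mg/L as resistant and those above 0.001 up to 1 mg/L as susceptible at increased exposure.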